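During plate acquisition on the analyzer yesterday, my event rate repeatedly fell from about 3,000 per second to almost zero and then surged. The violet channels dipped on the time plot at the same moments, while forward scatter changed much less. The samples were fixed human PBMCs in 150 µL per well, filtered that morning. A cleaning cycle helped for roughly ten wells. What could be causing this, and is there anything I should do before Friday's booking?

The likeliest cause is an intermittent partial clog in the probe or sample line, given the surges and brief improvement after cleaning. Disturbed flow can shift the cells' transit time between lasers, so violet signals miss their timing window while forward scatter, measured on the trigger laser, changes little.

Tell the core today, send them the time plots, and ask for ten minutes of beads in both tube and plate modes before Friday. That should help separate three possibilities:

1. If beads fail only in plate mode, suspect a deposit or air leak in the loader. Ask for an extended clean with the approved detergent and a thorough water rinse, plus a check of the probe, fittings and syringe. A recurring blockage may need a new probe or line.
2. If beads are steady in both modes, your cells are probably reclumping or settling. Check a leftover well under the microscope. Filter through 35 to 40 µm mesh immediately before loading, use buffer with 2 mM EDTA and 0.5% BSA, and dilute about twofold.
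3. If beads fail in both modes, suspect a dirty flow cell, trapped air or unstable sheath pressure. Have staff purge the sheath filter, check the tank seal, clean and prime the flow cell, and rerun QC, including laser delays.

On Friday, run at about 0.5 to 1 µL per second, with a wash well every eight samples or so. Keep the mixing volume to about half the well volume and allow for the loader's dead volume, so it doesn't draw air. Watch violet against time, and bring tubes so you can bypass the loader if the trouble returns.

For yesterday's files, exclude both the dips and surges with time gates or PeacoQC, and rerun badly affected wells if you have cells left. Don't rely on volume-based counts from that plate.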